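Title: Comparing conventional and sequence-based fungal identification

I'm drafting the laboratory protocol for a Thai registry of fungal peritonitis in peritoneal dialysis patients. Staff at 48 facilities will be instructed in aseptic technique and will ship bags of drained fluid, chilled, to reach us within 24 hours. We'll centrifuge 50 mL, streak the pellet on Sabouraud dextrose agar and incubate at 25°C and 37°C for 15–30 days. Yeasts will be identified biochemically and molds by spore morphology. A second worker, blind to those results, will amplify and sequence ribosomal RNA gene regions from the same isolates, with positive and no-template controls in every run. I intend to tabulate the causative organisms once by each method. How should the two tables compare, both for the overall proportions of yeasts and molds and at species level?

The two tables should agree closely on the proportions of yeasts and molds and differ appreciably at species level. The broad distinction is usually clear from a culture, apart from a few yeast-like organisms. Species are harder. Biochemical panels merge close relatives, such as members of the Candida parapsilosis complex, and can misname uncommon yeasts. Morphology cannot separate many related molds and fails when an isolate does not sporulate. Sequencing should therefore give more species, fewer unidentified isolates and some reassignments, although ribosomal regions will resolve some Aspergillus and Fusarium isolates only to a species complex.

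With 48 collecting sites and up to 30 days of incubation, an airborne mold could occasionally reach a plate and be counted as the cause of infection. To upset the comparison, however, it would have to enter one table and not the other. You are identifying the same isolates twice, so a stray mold would count as a mold in both. It could raise their shared mold percentage somewhat, which aseptic collection and chilled transport help to limit, but it would not create a disagreement. Contamination during PCR could affect sequencing alone, and your no-template controls check for that.

The expectation therefore holds. You should see nearly the same split between yeasts and molds by both methods, with a longer and more precise species list from sequencing and probably the most changes among molds and uncommon yeasts.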